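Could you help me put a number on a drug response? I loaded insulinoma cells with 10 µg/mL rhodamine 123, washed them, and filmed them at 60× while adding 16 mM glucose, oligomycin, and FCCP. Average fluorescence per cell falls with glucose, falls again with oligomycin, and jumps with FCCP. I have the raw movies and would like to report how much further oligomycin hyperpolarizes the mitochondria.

First check that it does. Mitochondria supply most of each cell's light, and oligomycin can dim them reproducibly without changing their potential.

Spatially high-pass filter your movies, take a maximum projection over time, and draw nuclear regions that mitochondria never enter. Measure these in the unfiltered, background-subtracted frames and divide by baseline. Nuclear dye follows cytosolic dye, so it should fall with hyperpolarization and rise with FCCP. Report this semiquantitative trace, plotting filtered mitochondrial fluorescence alongside it. If mitochondria dim while nuclei stay flat, your second drop is not evidence of hyperpolarization.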